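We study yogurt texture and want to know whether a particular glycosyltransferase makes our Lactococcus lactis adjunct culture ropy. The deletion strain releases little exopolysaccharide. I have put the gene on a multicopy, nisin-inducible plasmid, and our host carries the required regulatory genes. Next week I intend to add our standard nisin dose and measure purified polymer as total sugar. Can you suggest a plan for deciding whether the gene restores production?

Make the nisin-free culture a primary test. Background expression may supply enough enzyme, while full induction could suppress polymer and imitate failure. The evidence comes from another organism and promoter, so check directly.

Grow mutant and parent, each carrying gene or empty vector, with and without nisin. Compare polymer per cell density at matching growth phases. Accept reproducible recovery without nisin as complementation. If inducing the gene lowers the parent's production or growth relative to vector, disregard failed rescue at that dose. If the parent is unharmed and recovery is incomplete, increase induction.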